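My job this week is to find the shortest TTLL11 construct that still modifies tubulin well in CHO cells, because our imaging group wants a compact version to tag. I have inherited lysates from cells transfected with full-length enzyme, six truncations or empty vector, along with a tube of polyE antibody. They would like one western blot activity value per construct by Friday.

A polyE band shows that glutamate chains are present, without identifying the protein carrying them. That matters because in HEK293T cells TTLL11 also modifies an unknown protein running between α- and β-tubulin, even when the enzyme binds microtubules poorly. My truncations could easily damage binding while sparing catalysis. With one wide box, I might recommend a construct that barely touches tubulin, and subtracting the vector lane would not remove an enzyme-dependent band.

That evidence is qualitative and comes from another cell line, so I need to map the CHO pattern myself. I will add the binding-defective I594W variant, use a gel that separates the tubulins and locate α and β with their own antibodies in a second channel. Counting bands downward from α is unsafe. Any intervening band gets its own box and stays out of my score.

If β proves to be the main tubulin target here too, I will calculate R as β polyE over total tubulin and report (R_truncation − R_empty)/(R_full-length − R_empty) at similar expression levels.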